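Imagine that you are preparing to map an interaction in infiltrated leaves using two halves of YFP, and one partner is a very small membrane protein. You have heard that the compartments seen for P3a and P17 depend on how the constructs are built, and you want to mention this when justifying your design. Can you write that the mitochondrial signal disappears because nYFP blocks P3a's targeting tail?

You can offer that as the likeliest explanation, and your sentence needs to keep the word "likely".

Here is what you can say outright. In Nicotiana benthamiana epidermis, with both partners tagged at the C terminus, cYFP on P3a gives a complex at mitochondria and plastids. Put nYFP there and you see plastids only. P3a needs its C-terminal tail to get to mitochondria, which is what makes obstruction the leading interpretation. But don't reduce it to 18 kDa being bigger than 9 kDa, because P3a still arrives with a whole fluorescent protein on that end. You can also say that the terminus matters: the P3a homodimer is mitochondrial when tagged N-terminally and associates with the endoplasmic reticulum when tagged C-terminally.

Notice that the incomplete picture still fluoresces. Nothing in it would warn you, so you have to check your own protein.

First, and above all, image both reciprocal pairings side by side. A workable recipe is to mix the strains equally, to a total OD600 no higher than 0.3, and look at live tissue after three days. Include a marker for every organelle you suspect, and don't pick cells for their attractive overlap.

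Second, before ruling out any organelle, tag the small protein at each terminus, both in the split assay and by itself as a full-length fluorescent fusion.

Third, titrate those full-length fusions. The P17 fusion aggregates at an OD600 of 0.6, marks plastids at 0.4 to 0.5, and loses that signal at 0.2 or less, so the weakest inoculum might conceal a true site. Those numbers belong to that fusion alone. A few dilutions of your split constructs are worth the small effort as well.

Fourth, look for disagreement before spending time on mutants. Should you then suspect a targeting signal, one option is to delete or alter it while tagging the opposite end.

Finally, these comparisons cannot tell you which pattern belongs to the untagged protein, so report them all and regard a site found in only one as provisional. Write that nYFP "most likely interferes with P3a's targeting tail", and build both pairings at both ends.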